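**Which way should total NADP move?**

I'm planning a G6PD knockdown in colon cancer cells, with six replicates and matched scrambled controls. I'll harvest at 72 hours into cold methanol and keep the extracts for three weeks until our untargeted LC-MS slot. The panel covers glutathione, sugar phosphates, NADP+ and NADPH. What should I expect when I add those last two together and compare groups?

**Best answer**

It could go either way, whatever the cells do, because you are holding changeable molecules in a mixture that wasn't designed to preserve them. Such samples drift, and the reading comes to reflect the wait. Platelets in citrate blood gradually clump on a mixer, for instance, until a normal count looks low.

Your cofactors probably disappear and interconvert during extraction and those three weeks. Matched controls would cancel equal proportional losses, but knockdown may change the extract itself, for example by depleting glutathione. Whichever group loses more will look relatively depleted, and you could credit the gene with the opposite of its real effect. Nobody can give you a dependable correction.

Treat even the sign from the untargeted run as provisional. Compare it with the pentose phosphate intermediates and nicotinamide riboside, although agreement isn't proof. Then extract five new replicates per group in cold 40:40:20 acetonitrile:methanol:water with 0.1 M formic acid. Neutralise with ammonium bicarbonate after three minutes on ice, since lingering acid destroys NADPH, and run a calibrated, targeted assay that day. Report the direction from those fresh samples.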